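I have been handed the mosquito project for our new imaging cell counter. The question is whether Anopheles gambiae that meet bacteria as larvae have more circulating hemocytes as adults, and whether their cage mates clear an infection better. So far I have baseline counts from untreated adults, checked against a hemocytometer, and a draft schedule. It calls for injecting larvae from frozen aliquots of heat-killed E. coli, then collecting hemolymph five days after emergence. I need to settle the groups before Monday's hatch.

My first change has to be the inoculum. Dead cells would spare me an infection that carries into adults, but they are likely to do no more than a sterile wound. I could count very precisely and find nothing. Live E. coli or undegradable beads should cut adult bacterial loads by roughly 60–80%, apparently because they last through metamorphosis. So this is my plan.

1. I will make live, tetracycline-sensitive laboratory E. coli the main treatment, grown overnight in LB at 37°C, adjusted to an OD600 of about 5 and loaded fresh.
2. I will inject 69 nL into the mesothorax of early fourth instars, aiming for 34,000 colony-forming units. Optical density is an unreliable guide, so I will plate each inoculum. Dose equals colonies × dilution factor × injected volume ÷ plated volume, in matching units.
3. For comparison, I will leave some larvae untreated and give others sterile LB, killed culture (95°C, 10 minutes), or 1 µm carboxylate-modified microspheres (0.2% solids in PBS). The beads test persistence without infection.
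4. I will challenge five-day-old adults with a similar dose of tetracycline-resistant E. coli, homogenize them individually after 24 hours and plate on tetracycline, which excludes the larval strain.
5. I will reserve unchallenged adults for the cell counter and for measuring carryover on antibiotic-free plates.
6. I will run at least three independent trials with ten or more adults per treatment and sex, and model treatment, sex and their interaction. Males carry more bacteria and about half as many hemocytes.

I expect live infection to add half again as many hemocytes, or somewhat more. If neither live cells nor beads improve clearance, I will check delivery first. Lingering bacteria or elevated counts without challenge would mean transstadial immune activation, since strict priming requires a return to rest.

The evidence is narrow, so I must treat persistence as a hypothesis. I also cannot assume that better clearance means longer survival or resistance to malaria parasites.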